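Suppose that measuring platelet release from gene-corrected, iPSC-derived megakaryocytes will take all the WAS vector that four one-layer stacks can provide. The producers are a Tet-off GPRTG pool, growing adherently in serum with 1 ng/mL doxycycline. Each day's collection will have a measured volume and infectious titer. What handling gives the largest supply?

Omit the rinse at induction, and simply drain and refill with doxycycline-free medium. Your supply is Y = Σ(titer × volume), summed over daily harvests from 48 hours, with the 24-hour collection discarded. Because the volumes are fixed, rinsing could raise Y only by raising titers, supposedly by clearing residual drug. But every medium change dilutes that residue again, and this suffices to induce these cells. Rinsing actually lowers Y and widens its spread between stacks, for reasons still unresolved. Induce all four stacks by medium changes only.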